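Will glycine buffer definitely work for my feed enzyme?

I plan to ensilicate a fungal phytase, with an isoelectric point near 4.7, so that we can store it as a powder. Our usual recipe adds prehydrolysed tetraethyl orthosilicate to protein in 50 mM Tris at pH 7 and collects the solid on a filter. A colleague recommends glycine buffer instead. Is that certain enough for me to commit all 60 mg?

No. Glycine is well worth trying, but it isn't guaranteed for phytase.

In Tris at pH 7, an acidic protein can give essentially no powder, with almost the whole batch running through the filter. For an acidic bacterial antigen and its near-neutral fusion, 50 mM glycine at pH 7.4 gives nearly complete capture. The reason is unsettled, so your isoelectric point only signals a risk.

Set up duplicate 1 mL reactions in each buffer at 1 mg/mL, with protein-free blanks. Add the prehydrolysed silica precursor at 1:50 and record the pH. After an hour, spin at 14,500 × g and wash with 200 µL of water. Assay the supernatant and wash against standards in matching buffer.

Trust those assays over pellet size. Magnesium, for example, can increase precipitate while leaving most protein dissolved.

Keep Tris if it captures your phytase and the enzyme is released intact. Otherwise, take glycine forward if it leaves little behind, matching the reaction pH and checking released activity and retention on a 0.7 µm filter before you commit the rest.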